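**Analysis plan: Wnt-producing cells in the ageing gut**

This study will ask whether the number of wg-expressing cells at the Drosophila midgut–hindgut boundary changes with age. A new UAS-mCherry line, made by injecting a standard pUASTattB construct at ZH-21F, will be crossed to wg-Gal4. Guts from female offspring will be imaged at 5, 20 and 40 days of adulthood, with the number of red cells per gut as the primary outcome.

**Choice of construct.** Vector choice depends on the protein encoded. Recovery of pUASTattB lines can fail for untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10, with injected animals dying before adulthood in the absence of Gal4. Laboratories do not all see this with Wg, so such an insert would warrant our own survival check, as well as starting in pJFRC81-Insulated-GGA at ZH-86Fb. Here the sole product is a harmless fluorescent protein, and wg contributes only the driver's expression pattern. The usual backbone is therefore appropriate.

**Validation.** Flies carrying the reporter alone will be imaged at each age, with the same settings as the experimental animals. Their background signal will set the threshold for calling a cell positive.

**Comparison.** An observer blind to age will count labelled cells in confocal stacks. Each gut will contribute one count, and differences between ages will be reported with confidence intervals, allowing for variation among rearing vials.

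**Line production.** We will proceed with one routine injection of UAS-mCherry in pUASTattB at ZH-21F.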